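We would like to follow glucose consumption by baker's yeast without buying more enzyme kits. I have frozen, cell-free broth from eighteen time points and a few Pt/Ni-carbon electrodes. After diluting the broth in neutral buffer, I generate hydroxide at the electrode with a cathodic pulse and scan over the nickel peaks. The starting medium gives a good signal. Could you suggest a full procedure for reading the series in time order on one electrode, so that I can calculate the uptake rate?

Successive glucose readings on this kind of electrode tend to fall even when the concentration stays constant. In your series, that loss would masquerade as uptake by the yeast.

The most useful precaution is a mildly negative hold after each scan. Platinum mainly makes the hydroxide, whereas NiOOH oxidizes glucose, and the resulting gluconate probably clings to nickel while it remains oxidized. Avoid borrowing platinum's oxidative cleaning, since holds of just 0 to +0.2 V make matters worse. The strong cathodic pulse is no substitute, possibly because it converts the bound product further.

Use this sequence in still solution, with potentials against Ag/AgCl:

1. Apply −0.9 V for 20 s.
2. Scan at once from 0 to +0.8 V and back, initially at 50 mV/s.
3. Leave the sample in place and apply −0.2 V for 60 s.
4. Exchange the solution before pulsing again.

Condition each electrode with five rounds in fresh buffer. The background should decrease as the nickel peaks sharpen.

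Next, check step 3, because the evidence for its exact settings is narrow and broth may behave differently. Measure your most concentrated standard repeatedly, giving one electrode no hold and the others holds around −0.2 V. Adopt the setting that drifts least. Inspect the individual peak currents, since their ratio can conceal a loss of active sites.

Calibrate with R = |anodic current near +0.7 V / cathodic current near +0.5 V|. Glucose uses up NiOOH, so the return peak continues shrinking after the forward peak levels off. Expect linearity up to a few millimolar, at the price of a severalfold higher detection limit. Establish your own range and dilute each broth into it.

Finally, verify that buffer blanks come back to baseline and that glucose added to early and late broths is recovered. Then read the series and correct for dilution before fitting the uptake rate.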